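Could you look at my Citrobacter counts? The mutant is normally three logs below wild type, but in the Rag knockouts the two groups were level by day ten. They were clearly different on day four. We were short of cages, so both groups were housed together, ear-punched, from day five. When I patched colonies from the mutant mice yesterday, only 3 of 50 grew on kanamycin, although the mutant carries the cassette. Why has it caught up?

It almost certainly hasn't caught up. Your mutant mice have most likely picked up wild type from their cagemates. Citrobacter is shed heavily, mice eat feces, and freshly shed bacteria are especially infectious, so five days together is plenty. With only 3 of 50 colonies resistant, about 94% of what you counted appears to be wild type.

The other possibility is that the mutant lost its cassette, which is unlikely for a chromosomal replacement but plausible for a plasmid or single-crossover insertion. To settle it, run colony PCR across the locus on about ten sensitive colonies and the three resistant ones, with both stocks as controls. An intact gene in a deletion experiment means wild type, whereas a deletion without the cassette means marker loss. A single-crossover insertion can revert to an intact gene, so in that case check its stability by passaging without kanamycin. Also patch your mutant stock and any day-four colonies, which should all be resistant if the problem began with cohousing.

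If you still have samples, plate them with and without kanamycin to get the actual mutant burden. Your patches put it roughly 15-fold below the total, but I wouldn't read that as partial rescue, since it rests on three colonies from a mixed infection. Day four remains usable and suggests that the early defect doesn't depend on B or T cells. The later points can't tell you whether the mutant would recover alone.

For the repeat, house by strain throughout, ideally with at least two cages per group, and run immunocompetent controls alongside. Handle mutant cages first, change gloves between groups, and plate on both media at days four, seven and ten. If cages are still short, run smaller successive batches with both strains in each. You could also deliberately give a 1:1 mixture and measure a competitive index, although that tests fitness against wild type rather than the ability to colonize alone.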